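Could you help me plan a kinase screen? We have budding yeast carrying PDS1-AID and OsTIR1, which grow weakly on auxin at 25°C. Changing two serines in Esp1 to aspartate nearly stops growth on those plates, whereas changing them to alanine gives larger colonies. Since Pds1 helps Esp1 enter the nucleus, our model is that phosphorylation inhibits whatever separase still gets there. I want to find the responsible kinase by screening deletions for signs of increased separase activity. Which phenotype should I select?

Check the sign of your model first, because the screen may be pointed backwards. A degron can leave enough securin to activate separase yet too little to restrain it. That explanation is unproven, but depleted cells can suffer from excess activity, which would make your aspartate allele the more active one.

1. Transform the degron strain with centromeric wild-type ESP1 or empty vector.
2. Spot dilutions at 25°C with and without 500 µM indole-3-acetic acid, adjusting the dose until the vector control grows poorly but measurably.
3. If extra ESP1 worsens growth on auxin, read larger colonies as less separase activity. Your substitutions then suggest that phosphorylation activates Esp1. If extra ESP1 rescues, your original model remains plausible. If nothing changes, the plates cannot yet guide a screen.

If extra ESP1 proves harmful, select kinase deletions that **improve** growth on auxin, as the alanine allele does. Prioritize those that fail to rescue the aspartate strain. Avoid using pds1Δ to settle the direction, since opposite separase alleles can both aggravate it.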